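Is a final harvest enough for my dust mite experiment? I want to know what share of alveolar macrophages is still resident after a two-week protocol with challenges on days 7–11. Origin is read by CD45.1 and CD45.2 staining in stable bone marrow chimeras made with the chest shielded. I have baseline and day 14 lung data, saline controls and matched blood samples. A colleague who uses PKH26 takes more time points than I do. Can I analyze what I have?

Go ahead with your baseline and endpoint comparison. Additional specificity checks are needed with PKH26 because dendritic cells can briefly acquire that dye during allergen challenge and be counted as residents. Your cells express an inherited CD45 allele, so there is no dye to pass along.

Gate single alveolar macrophages as usual and calculate their donor fraction. Divide it by the donor fraction of blood monocytes in the same mouse to correct for partial chimerism. One minus that ratio estimates the share not replaced from marrow. Compare this with your baseline and saline groups.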